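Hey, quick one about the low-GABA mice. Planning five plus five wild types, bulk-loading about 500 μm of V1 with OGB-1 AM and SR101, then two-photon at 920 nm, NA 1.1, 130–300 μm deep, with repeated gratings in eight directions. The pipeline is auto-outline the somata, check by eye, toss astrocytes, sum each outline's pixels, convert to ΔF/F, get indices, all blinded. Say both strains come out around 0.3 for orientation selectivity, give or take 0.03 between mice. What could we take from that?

On its face, that says low GABA leaves average orientation selectivity about the same. With five mice each and an SD of 0.03, the 95% interval on the difference is roughly ±0.045, or 15% of the index.

The thing I'd weigh is neuropil, since bulk loading labels the surrounding processes and you aren't subtracting their signal. In mouse V1 it pools many orientations, so it adds a broadly tuned response and lowers the index. At NA 1.1 and those depths, your optical section is a few micrometres thick against somata of 10–15 μm, which limits the leak without removing it. Both strains share those optics, too. If contamination cut both indices by, say, a quarter, it would shrink their difference by a quarter, and a 15% deficit would still be a 15% deficit.

To hide a real loss of tuning, the low-GABA mice would need appreciably less contamination than the wild types. Weaker inhibition should, if anything, make their neuropil more active, pushing their index further down and exaggerating the loss.

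So the comparison holds. Describe 0.3 as the index without neuropil subtraction, since the cells' own value is probably somewhat higher, and conclude that layer 2/3 orientation selectivity is similar in the two strains, with a loss of more than roughly 15% unlikely.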